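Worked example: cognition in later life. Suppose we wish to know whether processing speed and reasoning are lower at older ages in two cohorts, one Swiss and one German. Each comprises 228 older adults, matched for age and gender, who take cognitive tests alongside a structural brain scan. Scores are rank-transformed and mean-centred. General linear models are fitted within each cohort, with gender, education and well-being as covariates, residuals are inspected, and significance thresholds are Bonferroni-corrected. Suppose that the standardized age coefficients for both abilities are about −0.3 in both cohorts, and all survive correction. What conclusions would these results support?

The obvious reading is that older participants are slower and reason less well in both cohorts. A coefficient of −0.3 means that ranked performance is about 0.3 standard deviations lower for each standard deviation of age, with the covariates held constant. This is a moderate association, corresponding to roughly 9% of the variance.

What could undo it? People of different ages were also born in different years, so generational differences in schooling or childhood health might contribute. That would matter if we were estimating how quickly an individual declines. Our question, however, is whether scores are lower at older ages, and a generational contribution would leave that statement true. Adjustment for education also removes part of it. Chance is a poor explanation when all four coefficients agree and survive correction.

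The straightforward reading holds. Processing speed and reasoning are both moderately lower at older ages, after accounting for gender, education and well-being, and the association replicates at a similar size in the Swiss and German cohorts.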